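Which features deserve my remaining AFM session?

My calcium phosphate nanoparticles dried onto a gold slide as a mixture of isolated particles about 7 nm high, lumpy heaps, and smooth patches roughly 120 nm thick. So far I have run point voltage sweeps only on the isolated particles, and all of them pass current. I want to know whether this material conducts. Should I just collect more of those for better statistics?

Spend the session on the smooth patches and two reference samples. More sweeps at 7 nm could simply reproduce leakage between tip and gold, which can persist to about 20 nm, well past tunnelling distance. That reach is inconsistent across labs and sometimes much shorter, so determine it on your instrument.

Beforehand, prepare matching slides with insulating vaterite and conducting gold particles covering your feature heights, and leave all slides under vacuum overnight. Keep the atmosphere dry and the tip type and settings fixed. Begin with about 100 sweeps on exposed substrate to see your upper measurement limit.

Find targets without contact and raise the tip between them. At each, log the contact height above the substrate and fit dI/dV around zero bias. Graph slope against height, then accept only sample points high enough that vaterite gives noise while gold conducts strongly.

Use topography to avoid the heaps, where poor contacts between grains can hide real conduction. If continuous patches conduct above your threshold, that suggests the isolated particles do too, without proving it.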